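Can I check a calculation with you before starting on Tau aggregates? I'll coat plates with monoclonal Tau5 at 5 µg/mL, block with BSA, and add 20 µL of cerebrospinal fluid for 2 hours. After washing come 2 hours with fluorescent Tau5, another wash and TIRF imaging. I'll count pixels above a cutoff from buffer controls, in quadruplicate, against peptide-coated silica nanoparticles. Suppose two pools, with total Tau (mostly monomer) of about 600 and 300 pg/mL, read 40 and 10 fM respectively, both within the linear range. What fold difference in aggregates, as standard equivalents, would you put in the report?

I'd report a fourfold difference, 40 versus 10 fM in nanoparticle standard equivalents, with the uncertainty from your quadruplicates. Both readings are in the linear range, so you can divide them directly.

The thing to think through is the monomer, because there is so much more of it. Taking Tau as roughly 46 kDa, your pools contain about 13 and 6.5 pM, hundreds of times the aggregate readings. Could that add pixels? Monomer will certainly be captured, but it has only one Tau5 epitope, and the capture antibody occupies it. Fluorescent Tau5 then has nowhere to bind. A bright spot needs an assembly with spare epitopes. A stray monomer stuck to the blocked surface could hold only one detection antibody, making it dim beside a multiply labelled aggregate.

Nor should monomer crowd aggregates off the plate. Your 20 µL of the richer pool holds roughly 0.3 fmol of Tau, whereas a coated well should offer at least tens of femtomoles of binding sites. The twofold difference in total Tau therefore calls for no correction.

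I'd write, "The first pool contained fourfold more aggregated Tau than the second (40 versus 10 fM, expressed as silica nanoparticle standard equivalents)."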